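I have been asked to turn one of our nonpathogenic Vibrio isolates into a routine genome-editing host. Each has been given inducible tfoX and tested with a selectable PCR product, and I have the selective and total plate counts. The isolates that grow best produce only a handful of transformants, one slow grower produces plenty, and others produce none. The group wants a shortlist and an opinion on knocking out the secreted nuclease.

A shortlist drawn straight from these counts could reject our best host and blame the nuclease for a regulatory problem. TfoX removes the need for chitin, but comEA, comEC and comM also depend on QstR, whose supply often follows quorum sensing and differs between strains. Protecting DNA achieves little if the cells barely import it.

So my first job is one plasmid, with tfoX followed by qstR under the same inducible promoter. I will test it against tfoX alone and empty vector in every isolate, keeping the slow grower as my positive control. Each reaction gets 300 ng of donor with its own strain's 3 kb flanks. I will compare replicate values of log(resistant colonies / viable cells), marking zeros as below detection.

The isolates with a handful of verified transformants interest me most. A hundredfold jump is possible, though the evidence is too slim to count on it. I expect little from the control, and the negatives may remain negative. I will propose deleting dns where transformation stays low despite normal induction of competence genes.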